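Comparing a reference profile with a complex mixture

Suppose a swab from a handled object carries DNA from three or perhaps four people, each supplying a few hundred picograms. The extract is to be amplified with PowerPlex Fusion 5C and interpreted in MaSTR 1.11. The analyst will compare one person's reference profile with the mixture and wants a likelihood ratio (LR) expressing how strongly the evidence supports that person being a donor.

MaSTR gives two LRs, and the one to report is the Overall LR, labelled "sub-sub-source". It holds the person in one contributor position across all loci, then averages those whole-profile LRs over positions, so it addresses whether the person contributed at all.

The Simple LR looks appropriate because it is labelled "sub-source", but it ignores position. When a three- or four-person mixture is modelled with one contributor too many, non-contributors receive Simple LRs of roughly ten thousand to tens of billions. Their Overall LRs stay below or near 1, and true donors keep strong Overall support.

The cost comes with undercounting. With one contributor too few and none known, Overall puts most minor or equal donors below 1, although clear major donors usually change little.

Running every plausible count takes about 3–30 minutes per extra run, and its benefit for unknown mixtures has not been established. It is still the first thing to try. Run this swab as three and as four, report the Overall LRs, and disclose any conclusion that changes.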